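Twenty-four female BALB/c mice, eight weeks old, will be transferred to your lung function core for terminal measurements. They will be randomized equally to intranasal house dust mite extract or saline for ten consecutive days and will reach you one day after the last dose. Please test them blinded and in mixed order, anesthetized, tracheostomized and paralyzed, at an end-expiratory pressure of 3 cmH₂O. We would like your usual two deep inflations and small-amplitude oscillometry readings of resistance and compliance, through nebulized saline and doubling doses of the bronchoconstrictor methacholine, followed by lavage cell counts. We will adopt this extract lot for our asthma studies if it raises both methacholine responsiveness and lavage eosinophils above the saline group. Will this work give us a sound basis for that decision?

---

The ventilator records pressure and volume at the tracheal cannula, and resistance and compliance are fitted from those signals. For the fit to reflect the lungs and chest wall, the mouse must be passive and start from a consistent lung volume. Paralysis removes breathing effort, while the deep inflations and 3 cmH₂O of end-expiratory pressure reopen collapsed regions and help keep them open. The saline reading then lets you separate a shifted baseline from a steeper response to methacholine.

Deep inflations do stretch airway muscle and can ease constriction, so they could conceivably hide an effect of the extract. However, both groups get the same two inflations, and the small oscillations used for the readings barely disturb the muscle. Inflamed airways, with thicker walls and more secretions, should still narrow and close more readily as the dose doubles, which would appear as higher resistance and lower compliance.

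Timing could matter if the mice arrived before an allergic response had developed. Ten daily doses is a fairly short course, but T cell priming takes roughly five to seven days, so the later doses act as challenges. BALB/c females are good responders, and one day after the last dose is a suitable time for both endpoints. Lavage after methacholine may return somewhat less fluid from constricted lungs, but saline controls have almost no eosinophils, so modest losses would neither erase nor create a clear rise.

That leaves chance and bias. Twelve mice per group gives about 80 percent power for a difference of 1.2 standard deviations, and a lot worth adopting should produce a large effect. Randomization, blinding and mixed order keep nebulizer drift and operator judgment from favoring either group. You are also testing the very lot you intend to use, on the two outcomes you need it to produce.

Yes, I am confident this will give you a sound basis for deciding on the lot, and you can send the mice as planned.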